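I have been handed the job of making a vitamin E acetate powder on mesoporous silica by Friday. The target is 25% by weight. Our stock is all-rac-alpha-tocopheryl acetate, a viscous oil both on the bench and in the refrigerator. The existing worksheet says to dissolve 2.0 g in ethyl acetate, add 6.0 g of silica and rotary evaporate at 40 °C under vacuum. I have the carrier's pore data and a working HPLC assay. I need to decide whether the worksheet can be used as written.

My first question is whether anything could go wrong as the solution concentrates. With a crystalline drug such as fenofibrate, evaporating at 40 °C under vacuum can leave crystals and slow the release, probably because the cool solution saturates before the drug gets into the pores. For that kind of compound, provided it tolerated heat, I would boil the solvent off at atmospheric pressure and save the vacuum for final drying. I would try that before cutting the loading.

My compound, however, stays liquid even in the refrigerator. At 40 °C it is far above its melting point, so it cannot crystallize while the solvent leaves. There is no race between crystallization and adsorption for extra heat to influence.

I will therefore follow the worksheet, using 2.0 g of oil and 6.0 g of silica and evaporating at 40 °C under vacuum. After drying, I will check residual solvent, assay several portions for uniform content, confirm that the powder flows, and measure release in the ordinary way.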